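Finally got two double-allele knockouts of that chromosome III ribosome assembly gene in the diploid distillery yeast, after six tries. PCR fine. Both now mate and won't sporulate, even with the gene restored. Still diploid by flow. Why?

Most likely both lost heterozygosity on chromosome III, including MAT. Cells with only a or alpha information mate and can't sporulate, so restoring your gene won't help. Either repair made the arm homozygous through MAT, or one chromosome III was lost, perhaps with the other duplicated. Flow can't resolve one small chromosome.

Run MAT PCR alongside the parent, then sequence all three genomes, using depth and SNPs to distinguish recombination from loss. Include any single-allele deletions or other edits made the same way, since similar losses there implicate the method.

Six tries also hints that the gene is essential or nearly so, so check for a surviving copy with internal primers. Even without one, don't call it dispensable yet. Possibly only cells that lost heterozygosity survive the deletion, and that loss confounds their other phenotypes too.

I'd rebuild without cutting, replacing each allele with a different marker and checking MAT and genome-wide heterozygosity each time. If nulls won't come or lose heterozygosity again, use a repressible promoter in a verified heterozygous background and sequence any survivors. For sporulation alone, supply the missing MAT allele on a plasmid.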